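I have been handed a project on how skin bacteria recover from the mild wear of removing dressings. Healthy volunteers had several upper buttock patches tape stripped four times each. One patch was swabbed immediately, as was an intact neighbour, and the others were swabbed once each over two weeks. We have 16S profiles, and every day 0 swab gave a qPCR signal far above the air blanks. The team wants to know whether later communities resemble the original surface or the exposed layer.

Most people would take the freshly stripped patch as the deeper baseline, and so will I. That choice fails when stripping removes the layers holding bacteria, at around 15 strips on this site, leaving mostly contaminants to sequence. A shallower reference patch is then needed. Our injury took only four strips, and its swabs clearly contain bacterial DNA. Depth findings vary between labs, so anyone repeating this should check their own blanks. I will calculate weighted UniFrac distances from each follow-up to that volunteer's intact and freshly stripped samples.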